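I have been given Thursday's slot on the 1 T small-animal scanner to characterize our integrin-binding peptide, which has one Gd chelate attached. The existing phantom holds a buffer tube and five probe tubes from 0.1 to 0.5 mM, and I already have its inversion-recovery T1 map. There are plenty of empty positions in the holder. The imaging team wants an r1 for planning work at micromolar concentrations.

Each tube's relaxation rate above buffer equals its concentration times the relaxivity at that concentration, whether a scanner or a relaxometer measures it. If the peptide associates with itself, slower tumbling can raise that relaxivity, possibly twofold over two decades. My fivefold range could look linear and still give the team too high a value.

I will fill the spare positions from Gd-assayed stock so that the phantom spans 0.02 to 2 mM. The inversion times must cover both the very short and very long T1 values, and all tubes must reach the same temperature. From each region of interest, I will compute r1 = [1/T1 − 1/T1(buffer)]/c, with T1 in seconds and c in mM.

Blank error grows as 1/c in this calculation, so I will scatter replicate buffer and dilute tubes around the holder.

If r1 is level against log concentration, one slope will do. If it rises, the team gets the curve and any low-concentration plateau. Evidence for such association is sparse and indirect, so I cannot assume either outcome.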